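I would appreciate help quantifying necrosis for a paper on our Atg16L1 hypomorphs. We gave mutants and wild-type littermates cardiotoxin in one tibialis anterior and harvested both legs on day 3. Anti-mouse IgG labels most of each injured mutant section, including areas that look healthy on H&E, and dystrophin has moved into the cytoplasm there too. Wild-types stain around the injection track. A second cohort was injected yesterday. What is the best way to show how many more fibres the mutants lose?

Keep that second cohort until day 6, because the healthy-looking areas may be alive. IgG uptake and internalised dystrophin occur in both dying fibres and fibres that apparently recover, so their agreement cannot establish death.

Meanwhile, rescore whole day 3 sections blind, using each genotype's uninjured legs to define background and fibre size. Call a positive fibre leaky if its size and shape are normal, its nuclei are peripheral and it has no infiltrate around it. Call it necrotic if it is surrounded or invaded by cells, typically with a small or irregular profile. List regenerating and unclear fibres separately. Plot 100 × class count / total fibres for every mouse.

Add lesion area and necrotic fibre density within the lesion. Mutants may still have more necrotic fibres, through greater death or slower clearance.

On day 6, look in the corresponding areas for full-sized, IgG-negative fibres with peripheral nuclei and dystrophin back at the membrane, using a non-mouse primary. Small, centrally nucleated, embryonic myosin-positive fibres would instead show replacement. Evidence for recovery is limited, so let this comparison guide your claim.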